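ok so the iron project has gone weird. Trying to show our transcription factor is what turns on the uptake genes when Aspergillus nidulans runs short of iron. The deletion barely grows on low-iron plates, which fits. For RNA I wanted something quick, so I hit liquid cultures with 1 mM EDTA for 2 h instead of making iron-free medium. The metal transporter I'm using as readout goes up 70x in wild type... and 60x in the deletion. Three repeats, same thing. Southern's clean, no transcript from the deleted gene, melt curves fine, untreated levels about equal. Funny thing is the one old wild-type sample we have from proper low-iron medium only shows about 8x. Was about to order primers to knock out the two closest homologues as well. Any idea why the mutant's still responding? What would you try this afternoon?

I suspect you're measuring a response to zinc starvation, so hold off on the primers. EDTA strips zinc and other metals as well as iron, and a transporter that rises 70-fold with EDTA but only 8-fold in low iron may well be answering to another regulator. That stronger route would survive your deletion and could hide even a complete loss of the iron response. That 8-fold is only one old sample, but the plate phenotype still supports your idea. So far, you've only shown that induction by EDTA is largely independent of your factor.

This afternoon, run your existing cDNA, including the old low-iron sample, with primers for established iron-regulated genes such as mirB and sidA, or order those instead. BLAST your transporter too, since a ZIP family match would point towards zinc. If you have mycelium ready, repeat the EDTA treatment, then wash and transfer to medium lacking only iron or only zinc. The transcript should stay high without whichever metal it tracks.

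The deciding experiment is both strains in proper iron-free medium. Pregrow with iron for about 16 hours so the mutant makes enough biomass, wash, and shift to minimal medium with or without 30 µM iron sulphate, sampling at 2, 4 and 8 hours. Use acid-washed glassware and trace elements made without iron. If induction is weak, add about 200 µM BPS, a much more iron-selective chelator.

The homologues become worth deleting if the mutant still induces the iron genes normally under those conditions.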